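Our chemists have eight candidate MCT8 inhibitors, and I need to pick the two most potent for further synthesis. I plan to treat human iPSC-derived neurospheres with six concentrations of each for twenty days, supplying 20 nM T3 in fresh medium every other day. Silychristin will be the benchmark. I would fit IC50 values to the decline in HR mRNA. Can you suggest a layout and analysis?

Fit your curves to T3 loss from the medium. In brain organoids on such schedules, silychristin raises T3-responsive transcripts, so even your benchmark may give no decline to fit. Your candidates could move HR either way.

Use one line and matched amounts of tissue. Include T3-only wells, cell-free wells, 100 µM silychristin and 30 µM iopanoic acid, starting inhibitors 24 hours before T3. Assay T3 by LC-MS/MS 48 hours after the final full change, and measure HR and viability in the same cultures. Discard toxic concentrations, which also reduce consumption.

Calculate loss as cell-free T3 minus culture T3, divide by the T3-only loss, and fit apparent IC50 values.

Deiodinase inhibitors will score too, so measure 3,3′-T2 and 3′-T1, starting with six to ten spheres in 4 mL. Expect T2/(T2 + T1) near 40% with T3 alone or silychristin and above 90% with iopanoic acid. For new compounds, resemblance to either reference is a clue to mechanism rather than proof.

Advance the two most potent nontoxic candidates that leave this share unchanged.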